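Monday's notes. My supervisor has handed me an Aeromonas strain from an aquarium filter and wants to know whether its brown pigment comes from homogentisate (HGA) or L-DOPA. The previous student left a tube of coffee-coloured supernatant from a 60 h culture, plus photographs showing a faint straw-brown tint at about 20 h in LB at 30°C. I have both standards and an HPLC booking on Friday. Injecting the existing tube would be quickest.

If I inject that tube and see no HGA, I could dismiss pyomelanin for no good reason. The free precursor can be mostly gone half a day after browning starts, while its oxidation products probably go on building colour. An L-DOPA peak would not rescue the answer, because colourless Aeromonas can have that too.

What I need is a fresh culture caught at its first tint. If I inoculate at 4 pm tomorrow, that should come around noon on Wednesday. I will watch it against sterile LB and collect when the colour actually turns, whatever the clock says. I will also sample about 6 h before and after, since the timing advice rests largely on one strain and mine may differ.

Each sample gets spun straight away at 16,000 × g for 10 min, mixed with 100 µL of glacial acetic acid per mL, spun again and frozen at −20°C. On Friday I will look for HGA at 290 nm and L-DOPA at 260–280 nm, and confirm any peaks by spiking.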